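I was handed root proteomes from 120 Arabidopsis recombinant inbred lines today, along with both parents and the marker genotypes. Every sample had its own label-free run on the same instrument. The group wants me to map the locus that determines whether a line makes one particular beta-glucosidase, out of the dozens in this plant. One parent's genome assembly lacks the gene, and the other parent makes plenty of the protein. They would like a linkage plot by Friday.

The map will only be as good as my present/absent column. With this many similar proteins, a line without the gene could still show several supposedly unique peptides. A two-peptide rule would then mislabel lines and weaken the linkage, while demanding no peptides might leave me without any absent lines. The parent lacking the gene will show me how much background we have, if any.

First I'll discard every peptide that also matches another family member and place the remainder on the mature protein. Residues covered in at least one sample become my scorable region. Each line's coverage is then 100 × its residues covered by exclusive peptides / scorable residues. I'll ignore the software's coverage, which probably counts shared sequence.

Next I'll pick non-overlapping exclusive peptides along that region and compare their counts, peptide by peptide, across lines. Real protein should be strong throughout. I'll plot coverage against mean count, mark the parents, and draw cutoffs through the gap.

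Lines with nearly full coverage and consistently strong counts get a 1. Lines with scattered traces get a 0, even if several peptides were identified. Anything intermediate or discordant goes in as missing. Strong but partial signal deserves a separate look for a divergent allele, truncation or fusion. If I see a continuum, I'll map abundance instead.

Before mapping, I'll repeat everything for an abundant relative expected in all roots, so that poor runs don't become zeros. I'll also request sequencing of representative lines. This scoring has no established error rate, and a 0 could reflect very low expression.

If anyone proposes a rerun with tandem mass tags, I'll need the negative parent in every batch. Mixing positives and negatives can give absent proteins almost complete coverage, so I would judge intensities against that parent and verify the calls independently.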